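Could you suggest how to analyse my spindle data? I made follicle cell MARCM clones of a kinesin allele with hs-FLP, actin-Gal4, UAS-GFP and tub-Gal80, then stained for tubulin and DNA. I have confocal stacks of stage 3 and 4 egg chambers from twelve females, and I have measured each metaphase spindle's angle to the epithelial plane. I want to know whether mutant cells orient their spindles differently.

Your chambers are all at stages 3 and 4, so you can take the green cells as mutant in the usual way. With this driver, GFP becomes doubtful from stage 6 onward, when it can appear in cells that still carry Gal80 and dilute a phenotype. Your material is younger than that, so go ahead with the comparison.

1. Classify each dividing cell as green or non-green, keeping the angle measurements hidden while you do so.

2. Express every angle on the same scale, from 0 degrees for a spindle lying in the epithelial plane to 90 degrees for one perpendicular to it.

3. Plot the full distribution for each group, since misorientation may show up as a wider spread as well as a higher median.

4. Compare the groups within females, treating the female as the replicate, and report the difference with a confidence interval.

If green cells have consistently steeper or more scattered angles, report a spindle orientation defect in the mutant clones at these stages.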